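A food scientist naturally assumes that a softer gel has a weaker protein network. Yet legume suspensions thickened with calcium trap air, and the voids left after heating probably soften the gel even when its network is sound.

Memory researchers may similarly treat rejection of a lookalike picture as proof that a change was noticed. Forgetting the original yields the same response, which flatters forgettable pictures. Both measures mix the intended property with another.

**Worked case**

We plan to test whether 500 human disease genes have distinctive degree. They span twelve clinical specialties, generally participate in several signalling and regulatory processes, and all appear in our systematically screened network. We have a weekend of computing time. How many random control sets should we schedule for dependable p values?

Replication cannot rescue a comparison in which a second trait shifts the score; it only makes the bias more precise. Multifunctionality acts here as forgetting does, raising the score unbidden. More uniform draws would lend confidence to a probably overstated disease effect.

Disease genes favour functions with distinctive connectivity, which systematic screening and degree matching fail to address. Schedule 1,000 function-matched non-disease sets, plus unmatched ones. Because each gene carries several annotations, build every set from a fresh draw, swapping genes whenever that lowers the summed squared mismatch across several dozen process terms. Allow up to 100,000 proposals per set, confirm a plateau, and estimate p at each quartile as the fraction of matched sets at least as extreme.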